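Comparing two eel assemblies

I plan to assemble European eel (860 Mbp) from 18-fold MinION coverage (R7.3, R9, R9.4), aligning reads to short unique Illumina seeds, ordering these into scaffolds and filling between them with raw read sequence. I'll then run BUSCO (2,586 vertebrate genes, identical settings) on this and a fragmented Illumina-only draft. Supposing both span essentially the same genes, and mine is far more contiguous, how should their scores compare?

Let's start with what BUSCO needs. It finds candidate loci, predicts genes there and scores the resulting proteins against conserved profiles. Contiguity helps by putting all the exons on one scaffold, but we also need intact reading frames and splice sites.

Now let's look at where our bases come from. The seeds are accurate, but everything between them is raw nanopore sequence. For these chemistries, we can expect roughly 10–15% error with R9 and R9.4, and worse with R7.3, much of it insertions and deletions. Our 18-fold coverage supports the ordering of seeds, but it does nothing for base accuracy unless we compute a consensus.

Could the errors be rare enough to tolerate? We would need most genes to escape frameshifts, which means well under one indel per thousand coding bases. Even with a rough indel rate of 5%, a 150 bp exon carries seven or eight, and a 1,500 bp coding sequence carries about 75. Some exons will fall within seeds, but few multi-exon genes will be covered entirely. We therefore get truncated predictions and weak protein matches for genes that are physically present.

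The Illumina draft has a different weakness, since it splits some genes across scaffolds. That turns a share of its complete calls into fragmented ones, but its exons still translate correctly. Our errors, by comparison, affect nearly every gene.

So we should expect the nanopore assembly to score substantially worse despite its contiguity, with far fewer complete genes and many more missing or fragmented ones. That would reflect base accuracy, not absent genes. Before comparing completeness, we should build a consensus with Racon, polish with Illumina reads using Pilon, and rerun BUSCO. The score should then rise sharply and may overtake the draft's as the contiguity pays off.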